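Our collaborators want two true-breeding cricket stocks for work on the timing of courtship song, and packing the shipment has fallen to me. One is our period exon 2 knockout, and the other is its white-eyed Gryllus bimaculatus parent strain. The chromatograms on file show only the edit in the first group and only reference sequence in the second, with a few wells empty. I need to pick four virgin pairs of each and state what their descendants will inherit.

I cannot promise inheritance until I have accounted for both chromosomes. The parent strain can carry a large period deletion that takes out exon 2, leaving the other allele to produce an unmixed chromatogram. If I ship two carriers as a control pair, about a quarter of their young will resemble knockouts. An edit sitting opposite that deletion will not breed true either.

So all sixteen animals get digital PCR for exon 2, at a position the edit leaves untouched, against a single-copy autosomal reference. Those near 1 can travel, and those near 0.5 stay here. For the edited animals, I also want records showing the edit in both parents.

The empty wells deserve another run with exons 1 to 3 and an unlinked control. Losing just exons 2 and 3 would suggest homozygotes. Once confirmed by mapping and cDNA sequencing, these could be crossed to intact animals to provide known carriers for validating my assay.

The evidence for this allele comes from one colony, so I may find nothing. I will still send each animal's copy number and ask that pairs stay separate until their offspring's dosage and rhythms are checked.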